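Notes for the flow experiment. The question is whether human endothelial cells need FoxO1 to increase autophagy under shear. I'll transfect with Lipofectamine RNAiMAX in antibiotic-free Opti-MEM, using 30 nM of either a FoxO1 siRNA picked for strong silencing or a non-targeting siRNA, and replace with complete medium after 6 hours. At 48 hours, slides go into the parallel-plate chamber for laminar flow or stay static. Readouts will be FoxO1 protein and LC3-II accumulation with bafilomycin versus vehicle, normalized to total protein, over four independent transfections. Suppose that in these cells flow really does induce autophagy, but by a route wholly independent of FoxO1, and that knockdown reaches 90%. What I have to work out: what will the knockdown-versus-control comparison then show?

From the cell's side, the six hours of lipid and reduced serum are a stress that can stimulate autophagy. It then gets about 42 hours in complete medium, while autophagosomes turn over in tens of minutes to a few hours. Little of that early response should remain, and both siRNA groups share it, just as they share the transfer into the chamber.

What the groups don't share is the siRNA sequence. At 30 nM, your FoxO1 siRNA will probably repress some partly complementary transcripts, and the non-targeting control cannot reproduce that. To mislead you, though, it would have to suppress a limiting part of the shear response or autophagy machinery enough to remove much of the induction. Seed-mediated effects are mostly modest, so a small shift is plausible, but losing the response is an unlikely outcome for any one sequence.

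The cell also spends a day or more short of FoxO1, which helps transcribe some autophagy genes. Its basal LC3 supply or turnover could fall even though flow signals by another route. That could lower both static and flow values, but given the independence you stipulate, it should leave the response to flow in place. This is why you should compare each group with its own static baseline.

I would expect FoxO1 protein to fall by about 90%, while flow increases bafilomycin-dependent LC3-II accumulation to a similar extent in knockdown and control cells. Calculate bafilomycin minus vehicle for each condition, then compare the flow-versus-static change between siRNAs, looking at fold changes too if the baselines differ. That interaction should be near zero, correctly indicating that the response survives strong FoxO1 depletion. If you instead saw marked blunting, you would need a second independent siRNA or an siRNA-resistant rescue before attributing it to FoxO1.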